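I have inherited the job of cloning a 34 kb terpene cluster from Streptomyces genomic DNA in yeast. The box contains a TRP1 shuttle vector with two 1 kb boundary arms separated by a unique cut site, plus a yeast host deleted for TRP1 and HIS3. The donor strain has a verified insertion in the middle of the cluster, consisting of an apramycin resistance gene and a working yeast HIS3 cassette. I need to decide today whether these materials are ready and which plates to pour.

I should keep this vector and pour plates lacking both tryptophan and histidine.

My usual worry with a plain long-arm vector is that yeast recloses it by end joining. When only the backbone is selected, those empty circles account for most colonies. In that case I would put an ADH1 promoter and URA3 between the arms, cut between promoter and gene, and kill the reclosed products with 5-fluoroorotic acid.

But this donor carries HIS3 inside the DNA I want. An empty circle leaves its host unable to make histidine, so it cannot give a colony on my plates. Ordinary selection for the insert already removes that background, and rebuilding would gain me nothing. My plan is as follows.

1. I will check that the arms follow their chromosomal order and orientation, and that the boundaries include the full upstream regions of the outer genes. A clipped activator promoter could leave the cluster silent.
2. I will digest gently prepared donor DNA with an enzyme that leaves the cluster and both arm sequences on one fragment. My search for sites has to include the inserted markers.
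3. I will linearize the vector between its arms and check the digest on a gel.
4. I will transform spheroplasts with 0.1–0.2 µg of vector and 2–4 µg of donor digest, and plate on the double dropout medium. A vector-only control should give no growth there.
5. I will run PCRs for each end and an internal part of the cluster. Growth without histidine tells me that the marker arrived, but does not prove that everything around it did.
6. I will rescue the positive plasmids and confirm them by restriction mapping before passing them on.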